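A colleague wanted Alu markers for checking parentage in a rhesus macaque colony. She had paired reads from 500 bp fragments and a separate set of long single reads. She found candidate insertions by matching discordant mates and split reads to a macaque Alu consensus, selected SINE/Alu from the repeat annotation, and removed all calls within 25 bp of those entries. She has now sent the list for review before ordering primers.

The filter needs two changes before the order goes out.

First, add the annotations named 7SLRNA and reject any candidate within 200 bp. Macaque Alus, like ours, derive from 7SL RNA, whose genes and pseudogenes can supply matching reads. Their class is srpRNA, so her selection skipped them.

Second, replace the uniform 25 bp margin with one that depends on support. Normal fragments at the extremes of the size distribution can reach a reference Alu and mimic an insertion hundreds of bases off. Calls resting solely on pairs need about one fragment length of clearance, so she should start with an upper percentile of her measured sizes. They also need at least two fragments per side. Long, uniquely anchored split reads should bypass this wide mask, or she will lose good markers. Other repeat families can stay unmasked.

These distances are only starting values. She should plot call density by distance from each annotation type, separately for pairs and splits, and widen until the excess ends while tracking known insertions lost. PCR on a random sample of each kind will show how many false markers remain.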